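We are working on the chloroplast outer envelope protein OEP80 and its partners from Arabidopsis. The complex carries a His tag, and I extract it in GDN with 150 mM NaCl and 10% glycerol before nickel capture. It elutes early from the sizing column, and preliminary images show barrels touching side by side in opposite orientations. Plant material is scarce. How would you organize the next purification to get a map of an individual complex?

Those opposed barrels may have joined after extraction, and sorting them out would cost scarce protein. I would try preventing the contact with arginine. It favors single copies of fungal SAM, but both your target and nickel capture are untested extensions, so begin small.

1. Add 200 mM arginine to the cold extraction buffer, check the pH, and add detergent last. Carry an arginine-free control alongside.
2. Keep arginine in the wash and elution, starting with 20 mM and 300 mM imidazole respectively. Use no EDTA or desthiobiotin.
3. Check the flow-through and washes, because arginine can weaken nickel binding. If losses are heavy, lower the imidazole, reduce arginine or change tags.
4. Perform size exclusion without arginine and concentrate the peak.
5. Let blue-native PAGE of both concentrates decide whether single complexes have increased. Confirm subunit retention by SDS-PAGE and watch for leftover pairs in class averages.

If nothing shifts, use a little purified protein to screen additives for effects on thermal unfolding and aggregation. Bring promising ones in at step 1 and judge them by the native gel.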